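Anyone thawing a low-passage hamster line that lacks surface sugars would assume that it will stay a good negative control. Yet I read that cells making the sugar heparan sulfate can be present and dominate within weeks, masking sugar-dependent binding. Nobody knows where they come from.

Gene editors make a similar assumption about permanent edits. After delivery with the polymer polyethylenimine, edited cells can become steadily scarcer, probably because they received the heaviest dose and lag behind. The mechanisms may differ, but in both cases expanding the culture shrinks the share of the wanted cells.

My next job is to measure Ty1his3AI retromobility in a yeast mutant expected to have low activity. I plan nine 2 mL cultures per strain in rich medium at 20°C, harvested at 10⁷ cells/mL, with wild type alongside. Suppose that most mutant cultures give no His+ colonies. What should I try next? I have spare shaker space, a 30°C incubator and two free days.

My first impulse is to grow the same cultures longer, or expand them overnight. Both add generations between the event and the count, and each generation lets a disadvantaged minority slip further. My His+ cells would be the sugarless or edited cells, with ordinary yeast overtaking them, probably because Ty1 activity impairs growth.

Regrowth lowers His+ frequency even at 30°C, and running on into early stationary phase can cut the apparent rate about sixfold. Doing either to the mutant alone would probably exaggerate its defect. Nor can I subclone or enrich, as those other fields do, because that would destroy the proportion I need.

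So I will increase the volume, trying 20 mL and then 100 mL. Each culture will still start at 5,000 cells/mL and stop in mid-exponential phase after about eleven doublings, timed separately for each strain. I will concentrate the cells, spread them immediately over several histidine-free plates, and plate a dilution on rich medium for viable counts.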